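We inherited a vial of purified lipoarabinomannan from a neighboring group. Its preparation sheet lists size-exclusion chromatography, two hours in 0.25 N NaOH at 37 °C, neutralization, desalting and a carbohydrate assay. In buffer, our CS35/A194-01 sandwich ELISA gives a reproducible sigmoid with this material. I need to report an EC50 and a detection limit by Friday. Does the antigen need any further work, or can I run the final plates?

Run the final plates with the antigen as it is. Extra preparation pays off when lipoarabinomannan still bears its native esters, which probably block many of the arabinan ends these antibodies bind. Such material can require nearly ten times the concentration to saturate. Your sheet already lists a sodium hydroxide step that removes those esters, so repeating it would mainly cost time and material.

Coat with CS35 at 10 µg/mL and block with 1% BSA. Load replicate twofold dilutions spanning your existing curve, along with plenty of buffer blanks. After 90 minutes at room temperature, wash and detect with biotinylated A194-01 at 250 ng/mL, followed by streptavidin-HRP.

Obtain the EC50 from a four-parameter logistic fit. For the detection limit, add three standard deviations to the mean blank signal and convert that value to concentration using the curve. Repeat on another day to check precision.

Include the preparation history in your report, because the numbers describe this standard in buffer and may not apply to native antigen or clinical specimens.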